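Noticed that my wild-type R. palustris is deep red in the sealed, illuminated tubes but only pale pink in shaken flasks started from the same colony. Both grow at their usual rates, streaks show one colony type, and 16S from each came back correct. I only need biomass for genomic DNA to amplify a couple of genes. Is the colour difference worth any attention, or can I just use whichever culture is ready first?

Use whichever is ready first. The colour difference is normal for R. palustris, which makes abundant bacteriochlorophyll and carotenoids when growing in light without oxygen and represses them when well aerated. The genome is the same either way, and your growth rates, streaks and 16S results give no reason for further checks.

Pellet 1 to 2 mL of a late exponential or early stationary culture and use a standard genomic DNA kit with its Gram-negative protocol. That will give you plenty for a couple of genes. Any pigment in the lysate should wash away on the column. Freeze a spare pellet at −20 °C so that you won't have to regrow it if you need another prep.

The genome is about 65% GC, which matters more for your PCR than the choice of culture. Use a proofreading polymerase with its GC enhancer or about 3% DMSO, roughly 10 ng of template per 25 µL reaction, and an initial denaturation of 2 to 3 minutes at 98 °C if the enzyme is Q5 or Phusion.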